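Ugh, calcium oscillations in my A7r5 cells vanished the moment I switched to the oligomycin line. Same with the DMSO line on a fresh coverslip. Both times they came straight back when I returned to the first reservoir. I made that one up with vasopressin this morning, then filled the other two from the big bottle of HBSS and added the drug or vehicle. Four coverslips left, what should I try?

It sounds as though only the first reservoir contains vasopressin, so switching lines washes out your agonist. That would explain why DMSO did the same and why both recovered immediately.

Make one batch of HBSS with vasopressin, split it three ways, then add oligomycin to one and matching DMSO to the other two. Prime each line to waste to clear the old solution.

- Use one coverslip to switch to the vehicle line. If oscillations continue for five minutes, go on to oligomycin.
- If that works, use the other three for two oligomycin runs and one full-length vehicle control. Run the control first, after rinsing the chamber with ethanol and then buffer, because oligomycin sticks.
- If vehicle still stops them, the solutions are now identical, so match flow and temperature between lines before using another coverslip.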